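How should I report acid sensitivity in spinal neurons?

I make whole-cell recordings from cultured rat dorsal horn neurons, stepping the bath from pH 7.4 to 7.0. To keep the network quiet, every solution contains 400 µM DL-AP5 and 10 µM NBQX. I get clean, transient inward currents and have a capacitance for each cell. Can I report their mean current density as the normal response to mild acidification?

Best answer: Most people would divide by capacitance and average, but that may overestimate the response. The L-isomer in DL-AP5, like glutamate, directly boosts the acid-sensing channel ASIC1a near pH 7.0. Record again with 50 µM pure D-AP5, keeping the NBQX. Adjust each solution to within 0.02 pH units of its target after adding drugs, and confirm that ASIC blockade removes the current. Merely diluting the racemate is not known to be safe. Published evidence is limited, so compare both AP5 preparations in the same cells.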